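Timing can reverse the effect of IFN-β on macrophage IL-12p40

In mouse bone marrow-derived macrophages infected with Mycobacterium tuberculosis, IFN-β added at infection cuts IL-12p40 by about two-thirds, but added 8 or 12 h earlier, it raises IL-12p40. TNF-α also reverses, with a weaker rise. IL-10 increases under both schedules, so the usual reasoning that IFN-β raises IL-10 and therefore lowers IL-12p40 predicts the wrong direction after long pretreatment.

IFN-β added at infection suppresses IL-12p40 and TNF-α mainly through IL-10. Why pretreatment raises them isn't established. It may prime a stronger response to bacteria, or it may make cells less sensitive to IL-10.

Either way, predict and test each schedule separately. Add 2 ng/ml IFN-β to separate wells 12, 8 and 0 h before infection. Include infected vehicle controls, handle the medium identically, and infect all wells together. Measure IL-12p40, TNF-α and IL-10 at 24 h after infection, and compare each schedule with its control. The extra wells and staggered dosing reveal a reversal that simultaneous addition alone misses. If your question concerns bioactive IL-12p70, measure it directly, because pretreatment raises p40 without yielding detectable p70.

To study the cells' own type I IFN, compare wild-type and receptor-deficient (Ifnar1−/−) cells instead of extrapolating from added IFN-β. Without added IFN-γ, receptor deletion also lowers IL-12p40 and TNF-α.

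The timing reversal is known for C57BL/6 bone marrow-derived macrophages and strain H37Rv at this dose and harvest time. It isn't established for other doses, strains or stimuli, IFN-α, lung or human cells, or animals. It does not extend to IL-1β, whose suppression fades with a 12 h lead but does not reverse.

In another system, check whether timing matters by adding 2 ng/ml species-matched IFN-β either 12 h before or together with your stimulus. Use the same controls and readouts, and repeat with independent cell preparations. If both schedules shift a cytokine similarly, one prediction covers both for that cytokine. If they differ beyond replicate scatter, predict each separately and test intermediate times. If nothing responds, confirm that the IFN-β is active at that dose. This shows whether timing matters, but not why.

The usual prediction of more IL-10 and less IL-12p40 and TNF-α is right when wild-type C57BL/6 bone marrow-derived macrophages receive 2 ng/ml IFN-β at M. tuberculosis infection, even with IFN-γ present. If that is your setup, keep it. If these cells receive that dose alone 8 to 12 h before infection, predict higher IL-12p40 and run simultaneous addition alongside for comparison.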